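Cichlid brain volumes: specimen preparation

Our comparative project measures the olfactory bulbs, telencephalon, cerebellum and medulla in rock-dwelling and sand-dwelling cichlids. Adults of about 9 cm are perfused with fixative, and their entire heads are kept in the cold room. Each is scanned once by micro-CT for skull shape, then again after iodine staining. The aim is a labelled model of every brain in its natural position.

1. Complete the skull scan, then extract both lenses. This matters most, because stained lenses harden the X-ray beam and can make adjacent brain appear falsely dark, even after calibration.
2. Reach each lens through a small limbal cut, where the cornea joins the sclera. Keep the specimen damp, cut the supporting ligament and muscle, and lift without pulling. Leave the eye cup, so that nothing strains the optic nerve.
3. Do not open the braincase. Iodine arrives within days through the skin, natural openings and cut surface.
4. Give each head 50 mL of fresh aqueous 1% iodine and 2% potassium iodide (w/v) every day, stirring at room temperature to maintain the supply. Plan initially on four days.
5. Image the first head daily, since regions stain unevenly. Stop once the slowest has clear margins, good contrast and an interquartile range of grey values that has begun falling. Look for eye-level streaks too, as the lens artefact is only sparsely documented.
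6. Record each region's shrinkage as 100 × (initial width − final width)/initial width, because unbuffered stain can reduce widths by around 15%.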